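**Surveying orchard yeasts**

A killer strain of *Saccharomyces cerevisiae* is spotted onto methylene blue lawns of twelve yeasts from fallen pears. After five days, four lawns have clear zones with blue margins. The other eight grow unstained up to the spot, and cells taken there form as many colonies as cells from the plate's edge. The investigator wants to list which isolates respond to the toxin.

Before recording any negatives, incubate longer, examine lawn cell shape, and compare with a toxin-cured producer. Clearing, staining and colony counts all measure inhibition or death, so together they can miss a late, white, raised halo enriched in living, elongated cells. Timing is poorly established; reading every two days for two weeks is an untested start. Count elongated and normal cells beside the producer, beside its cured derivative and in distant lawn. Credit the toxin only if the cured spot lacks the change. Until then, write "no killing detected; morphology not assessed."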